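When a toxic protein delivered by adeno-associated virus (AAV) destroys the projection expressing it, a harmless co-injected reporter appears in scattered target neurons. Injected alone, even at a higher reporter dose, it stays within the pathway. The usual reporter-only control therefore misleads. It tests only intact axons, so it makes the toxic protein seem specially able to spread.

The likely cause is that vector escapes from dying terminals and transduces target neurons, which then make the protein themselves. Uptake of leaked protein remains possible. The same control is needed either way.

1. Add a group given the reporter and toxic vectors together. For P301L tau in mouse lateral entorhinal cortex, use 2 billion particles each of the eGFP and tau vectors, alongside a group given 3 billion of eGFP vector alone. Examine dentate granule neurons at five weeks.

2. Measure source neuron survival and terminal loss alongside downstream labeling. If a treatment protects the pathway, reduced labeling does not show that it blocks propagation.

3. In other systems, compare reporter plus test vector with reporter plus harmless vector. Match reporter dose, total particles, capsid, promoter and timing. Downstream reporter mainly with degeneration reveals a nonspecific route, but not its mechanism. Similar labeling in both groups suggests injection spillover or transfer from intact axons. Either way, treat specific propagation as unproven. If only the test protein appears, continue to step 4, but remember that the reporter may simply be shorter-lived or harder to detect.

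4. Before naming a mechanism or changing models, test labeled target neurons for transgene RNA by in situ hybridization. Transcripts point to vector transfer, which a vector-free model avoids. Their absence favors protein uptake, provided weakly transduced neurons test positive. Uptake may still be nonspecific, so a degenerating vector-free model also needs a bystander protein control.

The effect is established for AAV2/9 carrying P301L tau under the synapsin I promoter in the mouse lateral perforant pathway. Few target neurons are labeled, and at a subtoxic dose tau remains within the pathway at five weeks. Do not assume that other degenerating projections are exempt. Reporter alone remains right for mapping healthy projections and for testing whether injection and vector cause damage.

Whenever the projection degenerates, include the co-injection group. If the reporter also appears downstream, report that target neurons contain the protein, but do not count them as evidence of protein-specific propagation.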